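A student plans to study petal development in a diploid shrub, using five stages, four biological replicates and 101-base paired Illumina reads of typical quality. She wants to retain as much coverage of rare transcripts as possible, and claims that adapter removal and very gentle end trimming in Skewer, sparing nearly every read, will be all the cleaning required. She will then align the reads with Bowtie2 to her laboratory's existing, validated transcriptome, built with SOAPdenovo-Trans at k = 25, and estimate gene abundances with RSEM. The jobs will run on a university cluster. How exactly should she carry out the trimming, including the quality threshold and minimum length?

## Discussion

Gentle trimming relies on the later steps tolerating the sequencing errors it leaves behind. Those errors could matter if she were assembling these reads, because erroneous k-mers complicate an assembly graph. Here the transcriptome already exists and has been validated, so SOAPdenovo-Trans and its k of 25 place no constraint on her trimming, and assembly memory is irrelevant.

Alignment is the next place to look. RSEM normally runs Bowtie2 end to end without gaps, so leftover adapters or very poor tails can cost alignments. Adapter removal and light end trimming address both, and the scattered errors in typical 101-base reads should be tolerated. Harder trimming would shorten or discard useful reads and could distort abundances, which works against her interest in rare transcripts.

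Very short remnants might map ambiguously among related genes. However, few should arise with this treatment, pairing helps place them, and RSEM apportions ambiguous reads, with gene totals being more stable than isoform estimates. A modest length floor is enough.

I am confident that her plan is sound as it stands. She should run Skewer on each library's two files together in paired-end mode, with a 3′ quality threshold of Phred 5 and a minimum retained length of 36 bases. The command would be skewer -m pe -x ADAPTER1 -y ADAPTER2 -q 5 -l 36 -t 8 -z -o sample sample_R1.fastq.gz sample_R2.fastq.gz, substituting the read 1 and read 2 adapter sequences for her kit. The mean quality filter, set by uppercase -Q, can stay at its default of zero. She can apply those settings to all twenty libraries and pass the surviving pairs straight to rsem-calculate-expression with its paired-end and Bowtie2 options.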